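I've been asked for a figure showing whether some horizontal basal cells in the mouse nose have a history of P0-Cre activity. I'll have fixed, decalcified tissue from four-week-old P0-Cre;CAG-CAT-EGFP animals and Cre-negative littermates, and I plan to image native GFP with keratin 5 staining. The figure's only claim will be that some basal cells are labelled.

Would I need another cross? I would if I were excluding a cell type. This readout misses olfactory receptor neurons that amplified ROSA26-lacZ staining picks up, although labs get differing results and I'd have to check our tissue.

But my claim rests entirely on positive basal cells, and both reporters label those. Missed neurons cannot undo that. I'll use the one reporter, set the background from the littermates, and photograph cells positive for both GFP and keratin 5, describing them as having a history of Cre activity.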